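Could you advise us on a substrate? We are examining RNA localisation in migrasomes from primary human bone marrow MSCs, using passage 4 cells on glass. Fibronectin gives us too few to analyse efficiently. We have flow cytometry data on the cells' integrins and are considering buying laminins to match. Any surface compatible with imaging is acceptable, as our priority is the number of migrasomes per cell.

Use poly-L-lysine at 5 µg/cm², plate sparsely and fix after about 24 hours. Matching integrins or encouraging migration misses the fact that MSCs also produce migrasomes while stationary, as their borders contract. Poly-L-lysine is likely to yield more than fibronectin or laminins, probably by securing the resulting fibres, so include each cell's full circumference in your images. This advice has a small evidence base. Run fibronectin alongside at the same density in three independent experiments, and adopt poly-L-lysine if its median count per cell is higher each time.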